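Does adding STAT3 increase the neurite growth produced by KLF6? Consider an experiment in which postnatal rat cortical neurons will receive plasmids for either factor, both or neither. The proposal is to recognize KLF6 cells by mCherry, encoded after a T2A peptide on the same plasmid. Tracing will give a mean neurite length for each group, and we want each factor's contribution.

Start with what each mean contains. The KLF6 group's mean is the control length plus the gain delivered by the KLF6 construct. If control length is C, untagged KLF6 gives about C + C/3. A construct that retains a fraction f of that gain gives about C + fC/3.

For KLF6-T2A-mCherry in these neurons, f is below one. Expect most of the gain to be lost, though few data support that estimate. KLF6 could thus appear inactive alone, and the combination would be judged against a misleading baseline. We cannot recover f from red brightness, which does not establish KLF6 activity, and the cause of the loss is unknown. The design follows from removing the linkage.

1. Express wildtype KLF6 untagged from a CMV vector, with no VP16 domain. Leave STAT3 untagged too.
2. Since neither plasmid now labels cells, add a separate EGFP plasmid. Mix reporter and the two test plasmids at 1:4:4, and expect about 80% of green cells to express both test genes.
3. Since groups should differ only in the genes of interest, replace each omitted factor with inert EBFP in the same backbone, keeping total DNA fixed.
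4. Use neurons from postnatal day 7, when the KLF6 gain is clear, as it is not at day 3. Culture them for two to three days.
5. Since green is only an indirect sign of overexpression, immunostain to confirm it.
6. Trace green neurons. Subtract the control mean from each single-factor mean for the individual gains, and subtract the KLF6 mean from the combination mean for what STAT3 adds.

A linked version of either gene would first have to beat the inert control and match its untagged form with adequate precision, side by side and marked as in real use. Success with a related factor cannot replace that check. Run this experiment with untagged factors and separate EGFP.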